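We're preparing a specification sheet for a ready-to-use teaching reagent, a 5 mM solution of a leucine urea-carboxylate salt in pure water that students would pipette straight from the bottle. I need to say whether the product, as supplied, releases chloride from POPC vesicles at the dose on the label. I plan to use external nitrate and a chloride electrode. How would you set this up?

Dose straight from the bottle at the labelled amount, in triplicate, and subtract an equal-volume water blank.

Stock solvent becomes a concern when you are judging the molecule itself. Salts like yours transport from DMSO but reportedly not from plain water, and with outcomes varying between labs, that question would call for your own solvent comparison. Your claim covers only the aqueous product, and activity from DMSO would not change it.

Go ahead, and if efflux doesn't exceed the blank, write "no detectable transport at the labelled dose, as supplied at 5 mM in water."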